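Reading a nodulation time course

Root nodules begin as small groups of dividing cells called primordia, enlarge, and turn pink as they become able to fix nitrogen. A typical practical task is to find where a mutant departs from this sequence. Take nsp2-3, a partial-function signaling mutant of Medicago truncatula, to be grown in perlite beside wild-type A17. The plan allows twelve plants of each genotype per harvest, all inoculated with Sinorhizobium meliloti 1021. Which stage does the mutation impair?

The plan will reveal a delay. With 1021, nsp2-3 shows no primordia on day 4, has only primordia when A17 has young nodules on day 10, and produces undeveloped nodules by day 18.

A different bacterium gives a different picture. With S. medicae WSM419, the mutant has no visible early lag. Its infection threads, the tubes that conduct bacteria inward, are nevertheless often abnormal, and its day-18 nodules are short and mostly white. A17 reaches the same stages with both strains on all three dates, so the control offers no hint of this difference.

The explanation is uncertain: the poorer match between 1021 and A17 may affect early signaling, or an unrelated property of WSM419 may conceal a real early defect. Both possibilities call for the same design.

Expand each harvest from 24 plants to 48, so that both genotypes meet each strain separately. Inoculate five-day-old seedlings at an optical density of 0.1 at 600 nm, and keep the treatments in separate trays. On days 4 and 10, wash the roots, stage them under a microscope, and count primordia and nodules. Always compare the mutant with A17 that received the same strain. Harvest again on day 18 or later to tell delayed development from arrested development and to assess maturation.

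A fuller description can be made with WSM419. Score infection on day 3 using bacteria carrying the stainable GUS marker, section pink nodules at four weeks, and weigh dried shoots at eight weeks, including a complete loss-of-function mutant for reference. Assigning any defect to the mutation itself requires complementation, cosegregation or a second allele.

Present the results in one column per strain. Where the gap between genotypes agrees, report it for both bacteria, and where it changes, describe it as strain-dependent.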